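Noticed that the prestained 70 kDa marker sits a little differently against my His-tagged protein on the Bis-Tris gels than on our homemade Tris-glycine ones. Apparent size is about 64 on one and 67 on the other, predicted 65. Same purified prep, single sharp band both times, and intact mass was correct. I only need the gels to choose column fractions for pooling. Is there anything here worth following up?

No, there is nothing to follow up. Prestained markers carry dyes that alter their mobility, and the effect depends on the gel's pH and buffer, so the same marker has different apparent sizes in Bis-Tris and Tris-glycine systems. Both 64 and 67 kDa are well within normal SDS-PAGE error for a 65 kDa protein, and the correct intact mass is much stronger evidence than either estimate.

Use whichever gel is convenient, and pool on band strength and purity. A lane of your verified prep beside the fractions makes a better position reference than the ladder. If you ever want a closer size estimate for a figure, use an unstained ladder or the manufacturer's size chart for that buffer system.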